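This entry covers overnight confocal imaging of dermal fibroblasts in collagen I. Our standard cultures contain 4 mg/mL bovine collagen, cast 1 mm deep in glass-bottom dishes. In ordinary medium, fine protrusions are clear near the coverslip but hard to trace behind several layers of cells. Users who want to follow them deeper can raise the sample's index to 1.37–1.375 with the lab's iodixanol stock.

1. Neutralize the collagen on ice at 1x salt and add cells, keeping iodixanol out of every component. This matters most, because iodixanol reversibly inhibits fibril formation. Just 3% can leave the mix liquid, so even carryover in the cell suspension counts.

2. Incubate at 37°C for 30–60 minutes. Continue only when the gel is turbid and holds on tilting, because the network must exist before iodixanol arrives.

3. Cover it with isotonic medium containing 22% w/v iodixanol, which gives an index near 1.37. Fine-tune by refractometry and sharpness at depth.

4. Replace the overlay two or three times and allow about an hour, because diffusion is slow and the gel's water dilutes the bath.

5. Image in the same medium, or the iodixanol will wash out.

6. Before your first real run, rehearse with untreated, soaked and premixed cell-free gels, because the soak has not been validated. Judge them by tilting, since matching also reduces cloudiness. Failure of the premix alone points to iodixanol. Confirm that soaked gels last overnight, then check fibroblast viability and spreading.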